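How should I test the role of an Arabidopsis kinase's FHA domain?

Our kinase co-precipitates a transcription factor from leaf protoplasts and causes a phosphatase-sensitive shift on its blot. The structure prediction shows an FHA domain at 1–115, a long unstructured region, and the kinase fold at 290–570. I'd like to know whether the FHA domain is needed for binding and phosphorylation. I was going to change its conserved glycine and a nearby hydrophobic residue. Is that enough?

Best answer: A lost band reports on the whole altered protein, including any trouble caused by a broken domain that is still attached. Your substitutions could disturb the FHA fold and impair a kinase that would manage perfectly well without it.

Start with residues 116–570, after confirming where the predicted fold ends. Leave the unstructured region intact. It might help hold the transcription factor, so using only 290–570 could also make the FHA domain look falsely essential.

Run the co-IP and mobility-shift assay with this deletion, wild type, empty vector and a kinase-dead version, since protoplasts have kinases of their own. If binding and phosphorylation persist at similar protein levels, the domain is dispensable for this substrate in your system. If they vanish, try another boundary and check folding or autophosphorylation before claiming a requirement. Afterwards, use exposed contact substitutions to investigate phosphopeptide recognition.

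This advice rests on limited evidence from overexpressed ubiquitin ligases. You can see whether it matters for your kinase by running your proposed mutant next to the deletion.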